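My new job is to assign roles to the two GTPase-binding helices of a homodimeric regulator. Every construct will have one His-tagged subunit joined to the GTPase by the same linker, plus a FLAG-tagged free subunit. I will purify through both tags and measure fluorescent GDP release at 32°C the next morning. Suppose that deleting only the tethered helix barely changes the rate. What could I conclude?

Most people would question the linker, but it is common to every construct being compared. I'm less comfortable with leaving mobile components together overnight and then warming them. Given time, a population can shift away from the state in which it was collected. Platelets in citrated blood do so on a mixer, clumping until the count reads falsely low.

Here the shift would be from my designed complex to wild-type FLAG-tagged homodimers. Those probably act on the GTPase in trans and raise the rate, so I might write off the very helix that does the work.

From the rate alone, then, I couldn't call it dispensable. This deletion can disassemble the purified complex despite lying outside the dimer interface. I'll discard late fractions rich in FLAG subunit, gel-filter cold and assay the same day. Wild type, both single deletions and the double deletion will each undergo size exclusion with multiangle light scattering at 32°C. Only those remaining one species of the correct mass will enter my assignment.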